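**Bringing in a new Cre line**

A thin section through a gerbil cochlea contains only a handful of inner hair cells per turn. A vector with a "neuron-specific" promoter can therefore seem faithful while labelling most of these sensory cells after newborn injection, possibly because of the high local dose.

In surgically wounded zebrafish hearts, blocking regeneration with a metalloproteinase inhibitor increases cells bearing Acta2, a mammalian sign of fibroblast activation. Those cells lack a fibroblast reporter, however, so the familiar stain points to the wrong population.

In either case, specificity holds only for the cells and conditions actually examined.

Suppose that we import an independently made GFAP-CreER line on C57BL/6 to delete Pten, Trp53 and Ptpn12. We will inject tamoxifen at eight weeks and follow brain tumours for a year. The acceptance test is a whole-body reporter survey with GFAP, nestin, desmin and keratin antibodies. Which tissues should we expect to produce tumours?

This forecast also depends on a marker whose other users have gone untested. As with Acta2, positive cells will receive the expected name, and like the hair cells, endothelium will scarcely be assessed. Thicker sections alone won't help, because the panel cannot identify it. The predicted tumour range may thus be too narrow.

One mainly FVB GFAP-CreER line recombines in sparse skin endothelial cells, giving near-universal angiosarcoma with this combination despite no vascular lesions with Pten/Trp53. Another line, background and age may differ, so measure it:

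1. Induce reporters with the study regimen, retaining uninduced controls.
2. Include mediastinum and head, extremity and perianal skin, however blank they look.
3. Add CD31 everywhere, locate vessels, and check them for reporter in confocal stacks.
4. Score about 3,000 endothelial cells per site across mice. Finding none puts the upper bound near 0.1%.
5. If any are labelled, monitor the cohort for dark skin lesions.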